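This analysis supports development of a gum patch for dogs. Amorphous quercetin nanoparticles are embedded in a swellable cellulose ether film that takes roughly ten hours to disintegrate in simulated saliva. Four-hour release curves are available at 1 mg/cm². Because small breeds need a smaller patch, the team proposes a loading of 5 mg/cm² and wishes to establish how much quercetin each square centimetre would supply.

The usual approach scales the existing curve by the square root of loading, or takes its released mass as the worst case. Neither is safe, because a persistent gel can release less mass when it holds more amorphous drug, probably through internal precipitation. Support for this is limited and may not extend to quercetin, so we will measure it directly.

The primary outcome will be four-hour mass released per area at 5 mg/cm², divided by that of a concurrent 1 mg/cm² control. A ratio clearly below one will count as collapse, provided total dose per volume is below measured solubility in the medium. Intermediate loadings will locate any decline. Calibration will extend below the concentration corresponding to 1% release.

We will report complete curves as mass and percentage, together with disintegration times. Spent films will be assayed and examined by X-ray diffraction.

Collapse will trigger retesting at full loading in faster-disintegrating matrices, starting with hydroxypropyl and pregelatinized starches. Plasticizer changes and minor additives will have low priority because they are unlikely to restore release. Patch size will be set only from measured delivery.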